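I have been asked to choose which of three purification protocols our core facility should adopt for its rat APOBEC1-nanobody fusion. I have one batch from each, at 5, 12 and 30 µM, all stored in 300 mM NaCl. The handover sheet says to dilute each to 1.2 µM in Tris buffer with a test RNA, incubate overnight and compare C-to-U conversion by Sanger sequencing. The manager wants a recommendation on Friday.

Equal protein will not mean equal conditions here. Carried-over salt is stock salt × added volume / reaction volume, which gives me 72, 30 and 12 mM. This purified enzyme can look inactive by about 75 mM, so I could reject a good protocol merely because its product is dilute.

I will concentrate the weaker stocks to 30 µM and bring every reaction to 20 mM final NaCl. Each gets 1.2 µM enzyme, 0.1 µM of a 300-nucleotide RNA, 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. They need 16 hours at 37 °C, because I should expect nothing visible at 25 °C. Cold and salt only pause the enzyme, which is why our users can bind it in iced PBS before activating it.

I will compare sense-strand T/(C+T) against a no-enzyme tube. About 25% counts as success, and below 5–10% is noise. Other labs' findings are mixed, so I should also check 50, 75 and 150 mM myself before ranking the protocols.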